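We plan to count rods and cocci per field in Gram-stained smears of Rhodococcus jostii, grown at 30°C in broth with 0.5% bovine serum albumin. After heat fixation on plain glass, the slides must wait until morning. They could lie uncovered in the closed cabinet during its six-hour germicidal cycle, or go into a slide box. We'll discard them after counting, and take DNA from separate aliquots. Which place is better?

Most people would worry about ultraviolet damage to DNA, but yours comes from aliquots that never see the lamp.

I'm more interested in the morning, when a film that has only been dried and warmed gets repeatedly drenched. Lightly anchored material tends to travel with the liquid, leaving a surface that misrepresents the sample. On printed gene-delivery arrays, for instance, rinsing around the time cells are added can put constructs on the wrong spots, possibly by sweeping vector or cells along.

Your cells would go down the sink instead. You would underestimate their numbers, and if one shape detached more readily, misjudge the proportions as well.

I would choose the cabinet. Mycobacterial broth smears stick poorly with albumin and heat alone, whereas UV-C after heating converts the albumin into an effective adhesive, probably by cross-linking. Your broth has enough albumin, though the benefit for Rhodococcus needs checking.

Dry 30–50 µL over a 1 cm circle, heat at 65°C for 2 hours, and leave the slides face up under the lamp. Your cycle exceeds the 4-hour minimum. On the first night, pair three exposed slides with three under dark paper, then stain and count them coded. Adopt the cabinet if the exposed ones keep more well-stained cells.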